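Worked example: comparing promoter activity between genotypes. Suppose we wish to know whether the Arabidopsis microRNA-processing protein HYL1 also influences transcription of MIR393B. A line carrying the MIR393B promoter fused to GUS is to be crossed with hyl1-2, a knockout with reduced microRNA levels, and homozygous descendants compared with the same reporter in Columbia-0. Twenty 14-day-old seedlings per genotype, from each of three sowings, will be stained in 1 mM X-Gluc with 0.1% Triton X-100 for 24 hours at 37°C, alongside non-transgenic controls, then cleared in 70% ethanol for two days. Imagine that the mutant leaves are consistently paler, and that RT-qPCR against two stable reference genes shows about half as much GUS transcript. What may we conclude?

I'll follow the signal from the promoter onwards. The cross puts the same reporter insertion in both genotypes, so position and, with homozygosity, dosage are matched. The promoter then produces GUS messenger RNA. As a promoter fusion, this should lack the miR393 hairpin, so HYL1's processing role gives it no direct way to cut or spare the transcript.

Next, the RNA could be degraded, and I wonder whether disturbed small RNA pathways might silence the transgene more strongly in the mutant. That would have to remove half the message consistently across sowings. HYL1 mainly serves microRNA production and is not a core component of transgene silencing, and GUS has no expected microRNA target site. Losing microRNA repression would also most simply raise expression. Indirect enhancement of silencing is possible, but it tends to give patchy or variable expression, so I don't favour it here. Feedback through altered auxin signalling or transcription factors is more plausible, but that would still be a real change in promoter activity, limiting only what I can say about mechanism.

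Finally, the RNA becomes enzyme, which converts X-Gluc into an insoluble blue product that stays behind as ethanol removes chlorophyll. The mutant's curled leaves might admit substrate differently, and 24 hours of staining can saturate, so I wouldn't quantify the colour. But RT-qPCR bypasses penetration, translation and clearing, and it agrees with the stain.

I would conclude that the MIR393B promoter reporter is less active without HYL1, giving about half the steady-state transcript, which supports a positive influence of HYL1 on MIR393B transcription. This does not show that HYL1 acts directly at the promoter. Nascent RNA or polymerase II occupancy at the native gene, together with HYL1 chromatin binding, would address that further claim.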